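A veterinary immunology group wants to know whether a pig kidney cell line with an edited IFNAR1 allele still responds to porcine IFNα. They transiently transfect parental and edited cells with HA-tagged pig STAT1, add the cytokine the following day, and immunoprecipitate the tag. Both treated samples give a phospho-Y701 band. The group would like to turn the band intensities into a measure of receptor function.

Each band collects phosphorylated STAT1 from every source. Write the phospho-to-total ratio as B before treatment and B + S afterward, where S is the receptor-driven increase. Overexpression alone can raise B, even without IFNAR1, and immunoprecipitation retains it because the tagged protein carries the phosphate.

A treated band therefore cannot establish that S exceeds zero. Add untreated samples for each genotype and calculate:

Fold induction = (B + S)/B = 1 + S/B.

A dead receptor gives one, but a large B pushes a working receptor toward one too. B must therefore be identified and kept small.

Include a complete IFNAR1 knockout, plus empty-vector and untransfected cells, and blot the inputs. Background that appears with empty vector and disappears in knockouts suggests secreted interferon. Background that grows with STAT1 dose and survives knockout suggests overexpression. Evidence for the latter is thin and systems differ unpredictably, so these pig cells need their own pilot.

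Preferably, measure endogenous STAT1 in untransfected cells. If HA is essential, try less plasmid, an unproven remedy, and verify that knockouts stay faint while parental cells respond clearly.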